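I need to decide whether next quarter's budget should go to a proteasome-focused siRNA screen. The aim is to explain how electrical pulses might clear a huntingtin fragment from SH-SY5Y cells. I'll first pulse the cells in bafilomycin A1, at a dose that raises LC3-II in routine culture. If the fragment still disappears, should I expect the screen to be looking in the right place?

Before ordering anything, I must verify the block during pulsing. Stimulation can return LC3-II to about vehicle level in bafilomycin-treated SH-SY5Y cells, so continued clearance might still be autophagy, and the screen could miss it.

I'll run drug and vehicle in my huntingtin cells, each pulsed and identically sham-handled, keeping the drug in and harvesting as pulsing stops. Continued clearance counts against autophagy only if LC3-II clearly rises over vehicle, at least as much with pulses as without. Then I'll pursue other routes. Otherwise, I'll hold the order and keep autophagy on the list.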